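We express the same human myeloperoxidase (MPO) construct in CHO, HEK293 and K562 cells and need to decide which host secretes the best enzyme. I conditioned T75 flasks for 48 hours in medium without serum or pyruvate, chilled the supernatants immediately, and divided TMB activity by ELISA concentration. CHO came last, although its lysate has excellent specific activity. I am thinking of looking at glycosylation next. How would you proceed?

Hold off on glycosylation and repeat the cultures with catalase in the flasks from the start. Hydrogen peroxide from cells and light-exposed medium destroys secreted MPO activity without removing its ELISA signal. Hosts differ enough in this respect that one making excellent enzyme can finish last. Your medium also lacks two peroxide scavengers, and chilling cannot undo damage done in the incubator.

**Protect the enzyme during culture.** This matters most. Return to complete medium and shield it from light. Test a catalase series in each host, beginning near 0.5 µM, and settle on a shared dose beyond which specific activity rises no further in any of them. The optimum is unknown, and experience covers only a few lines. Include transfected flasks without catalase and parental cells with it. Change to fresh supplemented medium at 24 hours, and analyze the two days separately.

**Harvest the medium.** Supplement it with 50 nM catalase and 1 mM PMSF, centrifuge, and store at −80°C. Should MPO be scarce, dilute roughly 7 mL twofold with pH 7.3 buffer containing catalase and load 50 µL of SP-Sepharose beads. Rinse at 200 mM NaCl, elute at 1 M, and dialyze.

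**Remove the catalase before measuring.** It competes for the assay's peroxide, and serum interferes too. Coat high-binding wells with 2 µg/mL polyclonal anti-MPO, bind your samples, wash thoroughly, and allow 30–45 minutes with TMB. Because this reaction can destroy antigen, use different wells for the ELISA. Standardize both against one purified MPO, spanning approximately 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA.

**Compare the hosts.** Relative specific activity is 100 × active MPO / total MPO, and protected samples should approach your standard. If CHO catches up, its deficit came from peroxide exposure. If it still trails at saturating catalase, you have a reason to investigate the protein.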